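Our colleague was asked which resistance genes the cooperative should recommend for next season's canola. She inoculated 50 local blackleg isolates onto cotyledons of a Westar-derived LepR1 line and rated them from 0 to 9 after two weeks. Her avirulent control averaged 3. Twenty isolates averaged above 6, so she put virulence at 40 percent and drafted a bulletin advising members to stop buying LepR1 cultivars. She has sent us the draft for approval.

The bulletin should wait, because its advice depends on twenty calls that this host cannot support. A Westar-derived background can weaken LepR1 until avirulent isolates score several points higher and look virulent. Other avirulent isolates stay low on the same line, so her control could pass while many calls are wrong. She should proceed as follows.

1. Obtain a homozygous line carrying only LepR1 in a background that expresses it strongly, such as Topas. This change matters most. Verify the seed, since lots with the same name can carry different genes.
2. Calibrate the line with several known avirulent isolates, expecting roughly 2–5, and a virulent isolate, expecting above 8. Set the LepR1 cutoff from them.
3. Inoculate the twenty isolates onto that line and its parent lacking resistance genes. Repeat any test in which the parent fails to exceed about 8 by day 14, because poor inoculum or a restrictive host can make virulent isolates look avirulent. The other thirty also need a susceptible parent check before their low scores count.
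4. Rate about 32 lesions on eight seedlings per combination at both 10 and 14 days. Inspect the spread for mixed reactions or early restriction followed by collapse, which suggest weak expression. Merely reading her original line sooner would not solve the problem.
5. Count an isolate as virulent when disease on the validated line approaches that on the parent. Count it as avirulent when resistance is clear and the parent is fully diseased.
6. Recalculate the frequency, listing unresolved isolates separately, and then revisit the advice.

For now, the twenty are undetermined and justify neither abandoning LepR1 nor declaring it safe. She cannot adjust the old scores arithmetically, since the effect is uneven and has been characterized in few isolates. The final recommendation should also draw on field disease observations, which cotyledon tests cannot replace.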